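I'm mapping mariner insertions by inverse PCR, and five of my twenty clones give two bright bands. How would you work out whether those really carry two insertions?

I'd gel-purify and sequence both bands with a transposon primer. If the sequence next to the transposon end maps to the same TA site in both, it's one insertion, and the extra band probably comes from partial digestion or ligation of an extra fragment. Check too that your enzyme doesn't cut between the primer sites, and ligate dilute, at about 1 to 2 ng/µL.

If they map to different sites, you have either two insertions or a mixed clone. Restreak, then test a few single colonies with a transposon primer and a flanking primer for each site. Both junctions in every colony means a double insertion, while junctions that separate mean a mixture.

Restreak now to save a day. If anything stays ambiguous, repeat with a different enzyme or sequence the genome.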